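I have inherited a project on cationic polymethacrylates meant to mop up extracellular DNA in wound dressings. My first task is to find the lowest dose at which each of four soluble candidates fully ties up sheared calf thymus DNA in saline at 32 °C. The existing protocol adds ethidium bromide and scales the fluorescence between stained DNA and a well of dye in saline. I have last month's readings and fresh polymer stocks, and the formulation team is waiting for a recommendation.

Before picking doses, I should ask whether dye in saline is really the bottom of this scale. It is only if the polymers leave ethidium's own glow alone. PNIPAm-PEG-polylysine materials can weaken it by a quarter or so. That is a loosely supported number for different chemistry, so I have to find out what ours do.

If one of ours quenches, it will reach the supposed zero while some DNA still takes up dye. I would recommend too little of it, and might rank it above a better binder. Repeating the old protocol would just reproduce the mistake. I can scan last month's data for values under the saline dye well, but finding none would prove nothing.

The main job, then, is to lay out every dilution series twice, once with DNA and once without. Both copies get the same polymer doses, ethidium, saline and time at 32 °C. I will call their readings S and P respectively. Each plate also needs dye alone, B, and stained DNA without polymer, D.

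Next I will tabulate the fractional loss of background, q = 1 − P/B, for every candidate and dose. Should it never differ from zero beyond the noise, the inherited protocol stands. If it does differ, my percentage becomes 100 × (S − P)/(D − B), with B retained underneath because nothing in the reference contains polymer. The old values would be short by 100 × qB/(D − B) points. That hurts most with a high background and little remaining signal, and the low end is exactly where I am choosing doses.

I will take each dose from where its corrected curve flattens, then see whether that dose holds DNA back on a gel. I want that second check because the blanks are imperfect: polymer on DNA may quench differently, and dye within the helix may lose brightness as well.

Until then, the team gets provisional ranges only. My final table will say "relative dye accessibility", and any claim about tight packing will wait for light scattering.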